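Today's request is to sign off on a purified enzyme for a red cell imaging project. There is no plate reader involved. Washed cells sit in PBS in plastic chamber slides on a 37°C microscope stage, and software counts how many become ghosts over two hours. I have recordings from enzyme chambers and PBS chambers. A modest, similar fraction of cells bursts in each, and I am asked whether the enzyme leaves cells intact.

Counting ghosts still leaves me comparing cells that have protein around them with cells that have none. Plain PBS can let washed cells lyse, and the enzyme might prevent those losses while causing others. Equal counts therefore cannot clear it. I will record new chambers, including BSA at the enzyme's molarity in identical buffer, and make that my zero. With f as the fraction of cells lysed, percent hemolysis is 100 × (f_enzyme − f_BSA) / (1 − f_BSA). I will report PBS separately to see whether the gap matters on these slides.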